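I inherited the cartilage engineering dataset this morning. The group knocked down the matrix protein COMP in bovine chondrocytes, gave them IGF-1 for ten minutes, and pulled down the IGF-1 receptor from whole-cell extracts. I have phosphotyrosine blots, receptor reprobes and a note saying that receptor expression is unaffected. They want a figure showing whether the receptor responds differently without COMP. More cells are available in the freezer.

These are whole-cell extracts, so nothing here tells me how much receptor IGF-1 could reach. Removing a matrix protein might shift receptor to or from the surface at constant expression, letting phospho/total conceal changed activation.

I'll rerun the experiment with companion dishes for membrane-impermeable biotin labeling and streptavidin capture, leaving them unstimulated to avoid ligand-driven uptake. Captured receptor over a steady surface control gives me S. With S and phospho/total, R, scaled to control cells, I'll take R/S per replicate, provided totals still match. My figure will show R, S and R/S side by side.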